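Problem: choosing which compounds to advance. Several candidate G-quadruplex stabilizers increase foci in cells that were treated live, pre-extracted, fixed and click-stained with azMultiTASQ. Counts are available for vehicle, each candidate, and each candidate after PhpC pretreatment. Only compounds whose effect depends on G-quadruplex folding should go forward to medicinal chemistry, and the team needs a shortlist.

Rerun the assay with a PhpC-only group before rejecting anything. PhpC can itself raise these counts, severalfold in cytoplasm, making good candidates look unaffected by pretreatment. Evidence for this is limited, so check it against vehicle.

For each compartment, divide the fold rise of combination over PhpC alone by that of candidate over vehicle. Shortlist clear inducers whose quotient is below one, testing its logarithm across independent experiments. Confirm that they also add fewer foci on the PhpC background and that spots are not too crowded to count.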